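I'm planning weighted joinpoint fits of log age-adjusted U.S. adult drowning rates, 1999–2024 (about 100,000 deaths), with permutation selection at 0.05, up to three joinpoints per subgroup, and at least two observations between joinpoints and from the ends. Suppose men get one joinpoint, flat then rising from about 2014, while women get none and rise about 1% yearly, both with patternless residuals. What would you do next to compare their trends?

A selected joinpoint responds to a change in the slope of the log rate relative to the noise around it. The number selected therefore reflects both the shape of the trend and the number of deaths behind it.

One concern is that the cap of three could hide real turns. That would be credible if the fits reached the cap or left runs in the residuals. Here they use one and zero joinpoints and leave no pattern, so a higher cap is very unlikely to change anything.

Unequal precision matters more. If women account for roughly a quarter of deaths, annual counting noise is about 3% for women and 2% for men. As a rough estimate, a slope change at 2014 would have a standard error of 0.4 percentage points per year in women. A bend of two points would probably be detected, while one point or less could easily be missed. Even with no true difference in shape, a modest shared bend could thus yield one joinpoint in men and none in women. Truly parallel trends, however, would leave the male-to-female rate ratio constant apart from noise, whereas these fits suggest that it falls until about 2014 and then levels off or rises.

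The next step is a direct comparison. Run the pairwise permutation test of parallelism, and plot the annual log rate ratio with intervals. Then report the sex difference in average annual percentage change, with 95% intervals, over identical windows: 1999–2024, 1999–2014 and 2014–2024. For the shorter windows, allow both sexes to bend so that the women's slope is not forced to be constant, and note that 2014 was chosen from the data. The fits stand as descriptions, and the likeliest difference is that women's rates rose earlier while men's were flat. Whether men's rates have since risen faster depends on that direct contrast.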